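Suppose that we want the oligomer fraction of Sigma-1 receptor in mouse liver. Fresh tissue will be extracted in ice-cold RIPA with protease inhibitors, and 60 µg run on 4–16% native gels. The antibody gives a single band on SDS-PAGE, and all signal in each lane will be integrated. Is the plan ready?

Proteolysis is the familiar worry with liver, but cold extraction with inhibitors addresses it. The weaker point is that a label vetted in one setting defines the target in another. Such labels may also mark things that the vetting never encountered. A reporter used to sort dopamine neurons, for example, also lights up neurons lacking dopamine machinery, which then contaminate the pool.

Here the antibody was vetted on unfolded proteins but will meet folded ones and complexes. Any slow-running background would be booked as oligomer, making the liver receptor seem more assembled than it is.

In cell lysates, heavy native loading can produce a strong top band, of unknown origin, that survives knockout and fades at lower loads. It is probably non-specific. In liver this is only a suspicion, so first compare wild-type and knockout tissue at 25 and 60 µg. Include cells treated for three hours with the antagonist BD-1047 at 2 µM, which should move signal from the lower region to the middle. Quantify those protomer and oligomer regions if they disappear in the knockout, and exclude any top band that remains.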